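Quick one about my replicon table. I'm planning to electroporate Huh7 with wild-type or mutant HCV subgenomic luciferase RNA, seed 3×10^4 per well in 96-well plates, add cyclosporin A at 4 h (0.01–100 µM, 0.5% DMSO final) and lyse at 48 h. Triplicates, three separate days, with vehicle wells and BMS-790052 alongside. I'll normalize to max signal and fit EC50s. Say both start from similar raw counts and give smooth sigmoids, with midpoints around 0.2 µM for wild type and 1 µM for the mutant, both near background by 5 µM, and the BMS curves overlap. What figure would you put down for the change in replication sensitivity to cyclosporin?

Your dose range runs up to 100 µM, and cyclosporin A can harm Huh7 cells from roughly 10–20 µM upward. Dying cells lose luciferase too, so I'd check where that falls on your curves. For toxicity to distort the comparison, it would have to be substantial around the midpoints. Yours are at 0.2 and 1 µM, where these cells normally tolerate 48 hours of treatment well, and both curves have bottomed out by 5 µM. Any killing at the top doses lands on wells already at background.

The two replicons also share the same host cells and DMSO, so cell damage gives no obvious reason for their curves to separate. Similar starting counts argue against a large fitness difference, and the overlapping BMS-790052 curves show that the mutant isn't simply harder to inhibit in general.

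I'd put down **about fivefold reduced sensitivity to cyclosporin A**, with the EC50 rising from 0.2 to 1 µM. Calculate the mutant-to-wild-type ratio for each day and report the geometric mean of the three with its confidence interval.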